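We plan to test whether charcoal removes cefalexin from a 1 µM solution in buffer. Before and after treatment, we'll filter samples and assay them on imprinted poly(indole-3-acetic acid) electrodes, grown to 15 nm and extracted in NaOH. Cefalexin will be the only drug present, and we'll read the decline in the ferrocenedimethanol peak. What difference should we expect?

Cross-reaction with related antibiotics is the usual concern, but your solution contains none.

I'd look instead at whether your signal is limited by the thing you're changing. A response running flat out can absorb considerable inhibition unnoticed. Cells flooded with interferon keep coating parasite vacuoles with defence proteins despite an opposing kinase, possibly because the proteins swamp it.

Your emptied film scarcely limits ferrocenedimethanol, probably because this uncharged probe can exchange electrons across what remains. Expect little decline with either sample, so even excellent charcoal would seem to change nothing.

Switch to 10 mM ferricyanide in pH 7.4 phosphate. The anionic film suppresses its current even after extraction, and that remaining barrier is what makes rebinding visible. Extract for 30 minutes in 0.1 M NaOH, verify that the peak recovers only partway to the bare value, and calibrate the fractional drop over 10–1000 nM on fresh films before estimating removal.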